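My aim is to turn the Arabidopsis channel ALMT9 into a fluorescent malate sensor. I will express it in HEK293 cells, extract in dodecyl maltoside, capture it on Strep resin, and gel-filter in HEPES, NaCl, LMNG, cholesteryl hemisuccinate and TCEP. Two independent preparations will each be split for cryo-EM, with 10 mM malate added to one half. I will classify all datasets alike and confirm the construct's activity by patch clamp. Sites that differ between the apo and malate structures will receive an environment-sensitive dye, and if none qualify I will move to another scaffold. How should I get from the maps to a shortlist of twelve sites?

Before ranking anything, I need to know what a difference, or its absence, would mean. Classification noise could create apparent movement, but two preparations processed alike give me a baseline for that. Low occupancy seems unlikely at 10 mM, though the affinity may be weak. Malate carried over from the cells could make the apo sample look bound, but a weakly held anion should wash out during capture and gel filtration.

Hydrophobic passengers would not wash out so readily. ALMT9 is a voltage-dependent channel, and I will be imaging it without voltage, in a mild detergent with added sterol. Retained lipids or cholesteryl hemisuccinate could sit in the pore or between helices and hold both halves in one state. I can't tell how likely that is, but both preparations would reproduce it, and the maps would look just like those of a scaffold that never moves. Patch clamp would not settle it, because it tests the channel in a membrane under voltage. The risk is that I discard ALMT9 because of my sample conditions.

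Malate might also shift the proportions of existing states without creating a new one, so the comparison has to include classes and their occupancies. For the dye, a change in burial matters more than distance travelled.

I will align models on their least mobile core and keep residues whose malate-associated change recurs in both preparations and exceeds the apo-to-apo difference. After excluding poorly resolved, malate-contacting, pore-lining and lipid-facing positions, I will rank the rest by change in solvent exposure and take twelve accessible sites across three or four moving regions. If the maps match, especially with lipid-like density in the pore, I will repeat one apo and malate pair in nanodiscs without cholesteryl hemisuccinate. Only if that pair also matches will I change scaffold.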